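Taking away most of an activity is easily mistaken for taking away all of it.

Bacteria lacking T7 RNA polymerase are expected to ignore a plasmid designed for it. Yet a high-copy version can supply substantial protein, perhaps through the bacteria's own polymerase. Treating those cells as protein-free would be a mistake.

Volunteers adapting to a rotated cursor are asked to drop their aiming strategy on test reaches. They probably drop only part of it, so what remains gets attributed to unconscious learning, which appears stronger on relearning than it is.

In each, an effect outlasts the attempt to remove its source.

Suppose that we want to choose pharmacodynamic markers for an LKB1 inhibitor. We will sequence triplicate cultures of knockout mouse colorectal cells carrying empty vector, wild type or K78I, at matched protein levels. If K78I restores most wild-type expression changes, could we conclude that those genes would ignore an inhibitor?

That inference also presumes complete removal, and fails if a remnant can drive the output.

- The mutation corresponds to the missing polymerase or the instruction.
- Leftover catalysis corresponds to continued transcription or aiming.
- Restored gene expression is the surviving effect.

We could therefore reject markers that really depend on the kinase.

The conclusion is unjustified. K78I reportedly preserves about 10% activity, so its rescue probably means that these genes need little, and might respond only to deep inhibition. Call it hypomorphic, and repeat the comparison with inactive D194A, whose profile resembles the knockout. Check that D194A localizes and binds its partners normally. Keep genes that it fails to restore as candidates, and regard only those rescued by both mutants as likely to be kinase-independent.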